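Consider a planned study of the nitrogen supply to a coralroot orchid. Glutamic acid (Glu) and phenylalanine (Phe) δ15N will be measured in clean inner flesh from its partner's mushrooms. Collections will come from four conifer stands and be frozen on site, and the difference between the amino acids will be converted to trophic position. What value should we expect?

Decay in transit is the obvious concern, but freezing on site deals with it. A subtler issue is that one compound serves as the zero for another, so anything that raises this zero depresses the answer. In the same way, a droplet swollen with air seems to spread poorly when its footprint is divided by its original width.

Plants such as coralroots invite this error. Their Phe can lie 11–20‰ above the fungus, probably through deamination in the plant, while Glu changes little. They consequently appear autotrophic, and each amino acid must be compared separately with neighbours and fungus. That enrichment, however, belongs to the step from fungus to plant, and mushroom flesh contains no orchid tissue.

The standard calculation therefore applies. Compute (Glu − Phe + 8.4)/7.6 + 1 for each collection, and expect a trophic position of roughly 2–3.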